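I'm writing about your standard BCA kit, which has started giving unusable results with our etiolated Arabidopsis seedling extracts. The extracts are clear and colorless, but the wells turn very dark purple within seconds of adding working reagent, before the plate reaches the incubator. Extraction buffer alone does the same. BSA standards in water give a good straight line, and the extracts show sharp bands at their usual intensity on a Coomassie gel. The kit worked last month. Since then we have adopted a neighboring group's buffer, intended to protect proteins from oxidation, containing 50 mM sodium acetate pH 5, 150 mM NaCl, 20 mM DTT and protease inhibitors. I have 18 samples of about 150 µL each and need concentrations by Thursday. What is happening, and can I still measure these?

The 20 mM DTT is causing this, and your samples should still be measurable. BCA detects copper reduced by protein, but DTT reduces it directly, which explains the instant purple in buffer alone. Your standards show that the kit is working.

The quickest solution is a Bradford assay, which tolerates this much DTT. Use 5 µL of sample with 250 µL of reagent in triplicate, and read at 595 nm after 5 to 10 minutes. Prepare the blank and BSA standards, about 0.125 to 1 mg/mL, in your extraction buffer. Try one extract first to see whether it needs diluting.

If you need BCA for comparison with earlier results, precipitate 25 µL with 100 µL of cold acetone for an hour at −20°C. Spin at 15,000 g for 10 minutes, wash with cold 80% acetone, dry briefly and dissolve in 25 µL of 2% SDS. Treat the standards and a buffer blank identically. A pale green blank confirms that the DTT is gone.

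Subtracting the blank will not rescue the current readings. A reducing agent compatible BCA kit is another option, but these typically tolerate only 5 mM DTT, so dilute at least fourfold first.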